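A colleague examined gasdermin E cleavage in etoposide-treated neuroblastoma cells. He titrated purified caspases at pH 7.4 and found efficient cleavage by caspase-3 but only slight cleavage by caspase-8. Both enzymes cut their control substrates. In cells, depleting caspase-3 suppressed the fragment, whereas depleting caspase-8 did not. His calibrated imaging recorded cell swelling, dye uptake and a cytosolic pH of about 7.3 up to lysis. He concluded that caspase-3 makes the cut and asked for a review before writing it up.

His approach is appropriate, and his conclusion stands. A titration in one neutral buffer becomes misleading when the cells of interest acidify, as stressed or lactic acid-exposed cells can. Caspase-8 is a weak gasdermin E protease in standard buffer but a distinctly better one at pH 6.5, and it seems to act without caspase-3 in acidified cells. Although that evidence is sparse, such cells would warrant comparing pH 7.4, 7.0 and 6.5 before dismissing the enzyme.

Here the cytosol remained near 7.3 until lysis. His buffer therefore represents the conditions under which the cut occurred, and an acidic series would not change the assignment. He can finish in the usual way.

1. He should confirm that substrate incubated without enzyme stayed intact, which excludes contaminating proteases in that preparation.
2. He should show that a caspase inhibitor and the D270A substitution each remove the fragment. These controls tie the band to caspase activity at the expected site.
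3. He should run the dose and time samples together and measure the fraction cleaved, f, from unsaturated bands, choosing reactions that have not reached completion.
4. Provided that substrate is well below Km, he can calculate kcat/Km as approximately −ln(1 − f)/(E × t), with E the active enzyme concentration and t the incubation time. If the caspase-8 band is too faint to quantify, he can add more enzyme or give an upper limit.
5. He should present the separate depletions alongside blots confirming that each worked. Both caspases cut at Asp270, so the assignment depends on these experiments and cannot rest on fragment size.
6. He should give the assay pH, the cytosolic pH and the stimulus with his conclusion.

The paper can then say that caspase-3 cleaves gasdermin E in these etoposide-treated cells and that caspase-8 cleaves it poorly at pH 7.4.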